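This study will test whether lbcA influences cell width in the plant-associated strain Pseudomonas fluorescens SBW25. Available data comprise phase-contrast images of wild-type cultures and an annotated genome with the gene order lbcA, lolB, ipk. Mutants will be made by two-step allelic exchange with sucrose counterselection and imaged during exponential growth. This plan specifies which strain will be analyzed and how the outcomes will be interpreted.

The primary strain will carry a permanent aacC1 replacement of lbcA, oriented with the operon, with the cassette's promoter included and no terminator. The translation start signals of lolB will be preserved.

An in-frame deletion is not the default because it could lower the essential LolB and Ipk products through loss of an internal promoter or RNA stability. The corresponding P. aeruginosa gene has yielded to a forward cassette but not to in-frame deletion. This precedent is qualitative, and both promoter rescue and its relevance to SBW25 are assumptions.

Segregants will be selected on sucrose with gentamicin. Because single crossovers are also resistant, clones will qualify only if PCR shows neither vector nor intact lbcA. If none qualifies, exchange will be repeated with lolB and ipk expressed from another site before essentiality is considered.

Both downstream transcripts will be compared with wild type by RT-qPCR, since the cassette could shift them either way. Altered envelope gene expression can itself change shape, so a width difference will be assigned to lbcA only if that gene alone restores width in trans.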